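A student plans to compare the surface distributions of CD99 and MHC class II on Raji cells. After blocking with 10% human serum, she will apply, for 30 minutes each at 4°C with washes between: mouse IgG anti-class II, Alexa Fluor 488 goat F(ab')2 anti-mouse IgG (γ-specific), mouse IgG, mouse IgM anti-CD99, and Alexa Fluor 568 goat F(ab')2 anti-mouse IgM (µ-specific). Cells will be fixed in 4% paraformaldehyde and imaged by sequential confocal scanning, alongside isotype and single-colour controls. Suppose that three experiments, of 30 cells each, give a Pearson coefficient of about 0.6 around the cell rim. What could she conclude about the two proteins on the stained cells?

If this result proved misleading despite clean controls, I would first ask whether both colours had landed on one protein, since both primaries are mouse antibodies. That would take substantial cross-binding, which is unlikely here. The secondaries recognise different heavy chains, and the intervening mouse IgG occupies free arms on the first secondary. Binding to Raji's own surface IgM would show in the isotype controls. Including both secondaries in each single-primary control would confirm the specificity directly.

The step those controls cannot see is the staining of living cells with cross-linking antibodies before fixation. Keeping the cells at 4°C largely prevents capping and internalisation, but small patches can still form. However, the two proteins are cross-linked by separate reagents, so patching should not by itself drive unrelated proteins into the same spots. It could sharpen an existing association, which matters if she wants to describe untouched cells, but the measurement still describes the stained ones. She should keep them cold until fixed, and compare prefixed cells before making claims about the native arrangement.

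Membrane shape also contributes, because folds and microvilli brighten both channels together, as does including off-cell background in the measured region. A tight rim mask limits the background effect. Folds could supply a fair part of the coefficient, so she would need a general membrane label or an unrelated surface protein for comparison before claiming a preferential association. They would not make the overlap itself false.

She could conclude that CD99 and MHC class II show moderate, reproducible, partial colocalization on the surface of the stained cells, at a lateral resolution of roughly 200 to 250 nm. The coefficient means that their intensities tend to rise and fall together around the rim. It does not mean that 60% of the molecules coincide, or establish that the proteins bind each other.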